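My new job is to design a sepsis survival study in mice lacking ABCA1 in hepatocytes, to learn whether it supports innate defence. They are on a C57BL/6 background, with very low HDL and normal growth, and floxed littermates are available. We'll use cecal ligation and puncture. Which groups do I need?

Strain background would be most people's worry, but littermates cover that. What bothers me is that I'm cutting one organ's output to the circulation. Whoever depends on that output downstream may falter while remaining genetically normal. Adrenals depend on HDL cholesterol, so I could record hormonal deaths as failed immunity.

Liver-directed SR-BI overexpression can nearly strip resting adrenals of lipid and dampen septic corticosterone, probably by diversion. My mice lose HDL differently and might escape, so I need to look. I'll stain adrenals with Oil Red O at baseline and 24 hours, five per group, and compare septic corticosterone in eight per genotype. Partial lipid loss alone won't establish insufficiency.

Both genotypes get steroid and vehicle arms. I'll borrow the overexpressers' regimen, unproven here: 1.6 mg/kg 6α-methylprednisolone and 40 µg/kg fludrocortisone acetate subcutaneously right after surgery, then half doses daily for four days. Treatment could drag the controls down and fake a rescue, so I'll score each genotype against its own vehicle arm.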